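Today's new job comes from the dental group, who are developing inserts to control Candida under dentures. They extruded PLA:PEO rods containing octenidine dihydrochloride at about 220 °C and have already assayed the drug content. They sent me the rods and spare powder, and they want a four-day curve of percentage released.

What I must dissolve is octenidine that has been heated, which can stay active yet become poorly water-soluble. These rods might release almost nothing into water and most of their load into surfactant. I'll therefore begin with 2 wt% Tween 20. First I'll give the spare powder the extruder's heat treatment and measure its solubility in that medium at 37 °C, checking it against untreated powder because the evidence is limited. Then I'll set volume ≥ 3 × drug load / heated-drug solubility. Water and culture medium will run in parallel, since Tween probably exaggerates delivery in the mouth.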